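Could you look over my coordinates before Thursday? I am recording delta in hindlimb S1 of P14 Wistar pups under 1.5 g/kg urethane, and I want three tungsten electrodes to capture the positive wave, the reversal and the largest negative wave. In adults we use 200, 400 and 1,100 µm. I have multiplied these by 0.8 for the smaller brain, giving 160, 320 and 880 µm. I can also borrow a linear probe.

Start instead at roughly 200, 850 and 1,550 µm. Your pups' layers are already about adult thickness, but their middle-layer synaptic currents are immature. Delta consequently reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI rather than V. Your 320 µm electrode would be positive and your deepest nearly flat.

These targets rest on few animals, so first map several pups with the probe and a neck reference. Find the 0.5–3 Hz power trough, confirm opposite signs across it, and use its median depth.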